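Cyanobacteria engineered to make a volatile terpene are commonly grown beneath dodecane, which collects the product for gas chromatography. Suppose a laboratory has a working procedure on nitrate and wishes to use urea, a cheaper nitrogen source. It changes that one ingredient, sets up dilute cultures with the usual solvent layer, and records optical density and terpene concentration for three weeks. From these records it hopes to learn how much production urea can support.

A quick reading would blame any shortfall on urea, although the solvent may cause part of it. In Cyanothece PCC 7425, 20% (v/v) dodecane is nearly harmless on nitrate but inhibits dilute urea cultures. Early trapping probably saves little terpene, while an early setback in growth lowers production later.

Recheck solvent tolerance whenever the medium changes:

1. Prepare triplicate cultures that receive dodecane at inoculation, at 72 hours or never.
2. Do this on both media, supplying 2 mM nitrate for each 1 mM urea.
3. Divide the growth of each overlaid culture by that of its solvent-free control. A ratio well below one indicates solvent inhibition.
4. Select the timing that recovers the most product per liter of culture, since yield per cell can conceal lost biomass.

Let sensitive cultures grow for about 72 hours before overlaying them. This interval rests on limited evidence from one strain and one solvent, so treat it as a starting value. Where immediate addition leaves growth unaffected, there is no demonstrated reason to wait.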